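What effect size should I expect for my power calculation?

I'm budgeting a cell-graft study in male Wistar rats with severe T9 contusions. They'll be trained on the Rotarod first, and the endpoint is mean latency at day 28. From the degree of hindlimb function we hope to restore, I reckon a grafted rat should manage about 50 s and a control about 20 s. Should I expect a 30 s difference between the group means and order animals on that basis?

Latencies after this injury arise in two stages: a rat grasps the rod or doesn't, and only then can it show how long it lasts. A third to a half may not grasp, whatever their treatment, and they usually receive the same zero as a rat that tries and falls.

If a fraction p declines regardless of ability and treatment, the expected difference is (1 − p) × 30 s. That leaves about 15 to 20 s, with added variability. If non-graspers are instead the most impaired, their zeros are roughly right and belong in your estimates of 50 and 20 s. Dropping them would overstate recovery.

Prespecify forepaw grasp as an attempt, along with a retry limit and your analysis rule. Have grasp scored blind from video, separately from latency. Report non-attempts by group and week, and analyze with and without their zeros. Try treating persistent non-attempts as missing only if non-graspers retry well or match successful rats in locomotor score, weight, pain signs and grip.

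For your order, simulate power with a third to a half of each group at zero, and budget for keeping those zeros in.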